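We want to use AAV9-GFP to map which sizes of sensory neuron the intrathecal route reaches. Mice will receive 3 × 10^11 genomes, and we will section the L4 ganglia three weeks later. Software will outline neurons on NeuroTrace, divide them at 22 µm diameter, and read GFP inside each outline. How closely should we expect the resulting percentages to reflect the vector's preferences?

They may mislead you, because a cell enters your map only if it still takes a stain after treatment. Stress can strip cells of the very thing that identifies them. Blood analysers meet this when isolated neutrophils release the enzyme by which they are recognised, and some get counted as another cell type.

Your software would simply skip an unstained neuron. If the heaviest expressers are skipped, the percentage falls, and if they belong mostly to one size class, you will underrate the vector's reach in that class. I can't predict which class, and the error may be small.

At this dose and time, some intensely green neurons do lack NeuroTrace, perhaps through disturbed protein synthesis, and some neurons are replaced by satellite cell nodules. After outlining, therefore, inspect the GFP channel for missed cells with neuronal shape and an identifiable nucleus. Measure them, and add each to the positive count and total for its class. Score adjacent hematoxylin and eosin sections blind for lesions, and compare the proportions of small and large neurons with controls. Wherever you find nodules, describe the map as one of surviving neurons.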